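# Lipoxygenase extracts from α-linolenic acid can contain a 1:1 methoxy pair after methanol handling

When profiling lipoxygenase products, it is natural to treat methanol as harmless and expect any allylic epoxide to vanish before extraction, since leukotriene A4 hydrolyzes within seconds in buffer. Yet product extracts from FoxLOX, an iron 13S-lipoxygenase of Fusarium oxysporum, contain two isomers of 9-methoxy-16-hydroxy-10,12,14-octadecatrienoic acid in equal amounts after handling in methanol.

This happens when crude lysate of E. coli expressing FoxLOX is incubated with 360 µM α-linolenic acid for 30 minutes at 23°C, followed by diethyl ether extraction, NaBH4 reduction in methanol and methyl esterification. The products also include a mainly erythro 15,16-diol and a 1:1 pair of 9,16-diols absorbing at 260, 270 and 280 nm.

The likely but unproven explanation is that 15,16-epoxy-9,11,13-octadecatrienoic acid survives extraction and methanol opens it at C-9, making the methoxy pair a solvent artifact. This epoxide may be much more stable than leukotriene A4, although it could instead have formed just before extraction. The pair seems to need prolonged storage in methanol, but that is less certain, so don't assume that brief contact is safe.

The pair is known from this one system, but don't assume that other allylic epoxides tolerate methanol. With linoleic acid, FoxLOX gives mainly the hydroperoxide and no triene absorption. Methanol remains suitable for ordinary hydroxy and hydroperoxy fatty acids.

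## What to do

1. When an extract shows triene absorption, look for methoxy compounds alongside the diols. Separating the reduced methyl esters on silica works, using 0.7% isopropanol in hexane for 0–20 minutes (210 nm), then 5% for 20–40 minutes (270 nm). The methoxy pair elutes before the 15,16-diol, followed by the 9,16-diols. GC/MS of the trimethylsilyl ethers, before and after hydrogenation, identifies them.

2. Report the methoxy pair as probable solvent artifacts. Don't infer an epoxide lifetime from the incubation time, because enzyme is present until extraction.

3. Before storing such extracts in methanol, split a fresh one and analyze one part immediately by LC/MS, with no methanol in the workup or eluent. Hold the other parts in methanol and in dry acetonitrile at the same temperature, and look for the pair (calculated m/z 323 for the free acids, negative mode) after minutes and after several days.

4. If the pair forms only in methanol, first try prompt analysis or storage in dry acetonitrile at −80°C. Keep those extracts out of methanol, including during workup if minutes of contact suffice.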